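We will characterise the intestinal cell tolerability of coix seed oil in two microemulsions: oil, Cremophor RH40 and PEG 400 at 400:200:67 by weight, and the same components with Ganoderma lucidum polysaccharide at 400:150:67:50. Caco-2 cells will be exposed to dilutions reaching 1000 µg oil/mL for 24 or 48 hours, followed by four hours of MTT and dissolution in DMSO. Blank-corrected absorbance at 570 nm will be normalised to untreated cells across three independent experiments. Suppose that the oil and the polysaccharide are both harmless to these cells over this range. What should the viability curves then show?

The surfactant dose rises with the oil dose, and untreated cells receive neither, so any membrane damage from the excipients would appear as oil toxicity. At 1000 µg oil/mL, the first formulation delivers 500 µg/mL Cremophor RH40 and about 170 µg/mL PEG 400. The second delivers 375 µg/mL Cremophor RH40, the same amount of PEG 400 and 125 µg/mL polysaccharide.

These are modest exposures for Caco-2 cells. PEG 400 at under 0.02% adds less than 1 mOsm/L and is far below harmful levels. Cremophor RH40 is a mild nonionic surfactant that generally needs concentrations of roughly several milligrams per millilitre to injure these cells appreciably, whereas our maximum is 0.5 mg/mL. Much of it will also be held at the oil droplet surface, reducing the amount available to enter membranes. The excipients are therefore unlikely to lower viability noticeably, even over 48 hours.

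If the oil and polysaccharide are harmless, both curves should be essentially flat at about 100% of the untreated signal, up to and including 1000 µg oil/mL, at both 24 and 48 hours. Scatter of roughly 10% either way is ordinary for MTT. There should be no reproducible downward trend with dose, no meaningful separation between the formulations and no IC50 within the range. We will report that outcome as both microemulsions being tolerated by Caco-2 cells at up to 1000 µg oil/mL for 48 hours, as judged by metabolic activity.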